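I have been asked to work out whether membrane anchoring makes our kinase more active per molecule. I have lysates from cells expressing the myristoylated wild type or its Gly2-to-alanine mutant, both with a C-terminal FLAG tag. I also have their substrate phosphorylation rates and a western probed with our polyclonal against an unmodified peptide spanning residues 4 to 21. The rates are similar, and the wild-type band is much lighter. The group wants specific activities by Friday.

Ordinarily I would divide each rate by its band intensity, but that assumes the serum sees both forms equally. A serum against an unmodified N-terminal peptide can be almost blind to myristoylated protein. My light band might be just the unmodified minority, and dividing by it would make the wild type look far too active. It is no guarantee that Gly2 lies outside the immunogen, that the serum is polyclonal, or that I am using SDS. The evidence comes from only one antiserum, so I need to test ours.

First I need standards. The mutant supplies the unmodified one. For the other, I will purify wild type and confirm full myristoylation by intact mass, looking for an extra 210 Da.

Next I will probe a dilution series of each with the serum and with anti-FLAG. Strong FLAG signal beside weak serum signal would point to masking rather than poor loading or transfer.

I must also look for nearby cysteines that could be palmitoylated, since mutating Gly2 usually removes that modification too. If there are any, I will test cysteine mutants with and without the glycine mutation to separate the effects of the two lipids and the substitution.

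Within the linear range, I will divide serum signal by FLAG signal and normalize to the unmodified standard. That gives r for the fully myristoylated standard and R for each lysate. If r is near one, the serum measures total kinase and the existing blot will do. If r is near zero, it reports unmyristoylated kinase. I could then estimate the unmodified fraction as (R − r)/(1 − r), checking with known mixtures that the signals add linearly. A missing band tells me nothing about modification unless FLAG is positive.

For Friday, I will reprobe and divide the rates by the FLAG signal. The apparent activation may disappear.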